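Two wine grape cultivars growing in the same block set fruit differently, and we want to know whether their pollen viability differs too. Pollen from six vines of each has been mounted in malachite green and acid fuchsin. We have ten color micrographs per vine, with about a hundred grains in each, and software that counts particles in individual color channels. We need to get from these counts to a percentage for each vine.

Each grain produces an object in the red channel, while stained cytoplasm produces one in green. With V viable and A aborted grains, red therefore counts V + A, provided its minimum area admits the small aborted grains.

In some cultivars, viable grains also bear small stained blobs, probably escaped cytoplasm, that register only in green. If the same low minimum admits f blobs per viable grain, green counts V + fV. Hence:

Measured viability = 100 × V(1 + f)/(V + A) = true viability × (1 + f).

For f = 0.2, a true 60% becomes 72%. Sample size cancels out, so more images cannot help.

We must remove f while preserving A. Since A is needed only in red, the two minima can differ. Measure hand-identified objects in both cultivars, set red below the smallest aborted grain, and set green just below the smallest viable grain. Then compute 100 × summed green / summed red.

This argument is arithmetic and assumes that blobs are smaller than viable grains. Verify it with overlays and manual counts for each cultivar, and count by hand if sizes overlap.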